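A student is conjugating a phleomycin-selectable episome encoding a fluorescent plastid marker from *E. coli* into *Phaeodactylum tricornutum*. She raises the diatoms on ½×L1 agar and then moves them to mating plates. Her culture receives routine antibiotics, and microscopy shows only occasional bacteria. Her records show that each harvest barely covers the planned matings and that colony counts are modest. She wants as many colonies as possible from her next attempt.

**1. What should she change first, and why?**

She should include 5% LB in the plates used to raise the diatoms. Mineral agar seems sufficient for an alga, but LB roughly doubles the harvest and also roughly doubles the exconjugants from an equal number of cells. The mechanism is unproven. Occasional bacteria do not justify giving up these gains. Support is limited to one strain, so she can check hers by mating equal numbers from both media. If contamination were heavy, she would reduce it before comparing.

**2. How should she carry out the transfer?**

She autoclaves 10 g agar in 450 mL water, cools it to 50°C, and adds 500 mL sterile L1 and 50 mL LB. This serves for both growth and mating. She grows the diatoms for four days at 18°C under lights, checks microscopically for bacterial overgrowth, and resuspends them at 5 × 10⁸ cells/mL.

She grows 50 mL of donor to an OD600 of 0.8–1.0 and resuspends it in 600 µL SOC. She mixes 200 µL of each suspension, plates the mixture, and incubates it in darkness for 90 minutes at 30°C. Two days of recovery under growth conditions follow, since one day yields only about a third as many colonies, although the extra colonies may include siblings. She then selects for 7–10 days on ½×L1 agar with 20 µg/mL phleomycin.

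**3. How can she be sure the colonies maintain the episome?**

Before starting, she confirms that CEN6 and ARSH4 are adjacent, ideally with only the adjoining 100–300 bp of HIS3. She includes a no-donor control, which should stay clear, and a vector without the maintenance region, which should give at least a hundredfold fewer colonies. Finally, she passages the exconjugants, confirms on LB at 37°C that donors are absent, and recovers the episome by transforming extracted DNA into *E. coli*.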